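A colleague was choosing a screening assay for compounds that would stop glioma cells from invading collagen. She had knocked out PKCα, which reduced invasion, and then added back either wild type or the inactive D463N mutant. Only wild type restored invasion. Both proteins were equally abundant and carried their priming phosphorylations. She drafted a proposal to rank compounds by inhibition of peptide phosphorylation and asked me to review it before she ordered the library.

The screen assumes that invasion requires catalysis, which her experiment has not established. D463N is primed, but it binds ATP over a thousandfold more weakly than wild type and is regulated differently in cells. It may have lost a conformation needed for partner binding. D463H is equally inactive, loses only about a hundredfold in affinity, and behaves more like wild type.

Before ordering, she should compare invasion with D463H, D463N, wild type and empty vector at matched protein levels. She should also titrate ATP and ADP against each purified protein, then follow dephosphorylation, degradation and Triton partitioning in cells after PMA. The mutant that tracks wild type deserves the most weight. These checks matter because the cellular evidence comes mainly from one overexpressing line, and other labs report mixed results.

If D463H rescues, her screen could select compounds that block phosphorylation yet leave invasion intact. She should confirm that rescue at endogenous expression, since D463H can exaggerate normal function. If both mutants fail despite near-normal regulation of one, and acute inhibition agrees, her screen is much better justified.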